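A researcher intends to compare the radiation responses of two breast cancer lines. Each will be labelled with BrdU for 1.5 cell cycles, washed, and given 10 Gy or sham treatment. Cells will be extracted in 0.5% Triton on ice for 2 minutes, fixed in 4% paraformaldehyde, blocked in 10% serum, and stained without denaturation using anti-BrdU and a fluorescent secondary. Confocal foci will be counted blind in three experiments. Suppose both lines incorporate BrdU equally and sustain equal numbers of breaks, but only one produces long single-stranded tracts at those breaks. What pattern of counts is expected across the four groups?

BrdU enters newly synthesised DNA, so after 1.5 cycles essentially every cycling cell carries it in at least one strand of each duplex. Washing removes free label, while incorporated BrdU remains hidden from the antibody by base pairing. Resection exposes it by removing the opposite strand. Some signal could be lost where the surviving strand is unlabelled, but the two ends of a break expose opposite strands, so a break resected on both sides should still reveal label.

Brief, cold Triton extraction removes soluble material but leaves these tracts attached to chromatin, and paraformaldehyde fixes them without appreciably denaturing the duplex. Replication intermediates and mitochondrial DNA can contribute background. However, replication gaps are generally short, and mitochondrial signal lies outside the nucleus, so neither should rival long tracts at the many breaks caused by 10 Gy.

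Nuclear counts should therefore be low in both sham groups, clearly elevated in the irradiated line that produces long tracts, and at or near sham levels in the other irradiated line. Provided fixation allows time for resection, typically one to a few hours, the increase should be concentrated in S and G2 cells. The difference reflects single-stranded DNA formation despite equal break numbers.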